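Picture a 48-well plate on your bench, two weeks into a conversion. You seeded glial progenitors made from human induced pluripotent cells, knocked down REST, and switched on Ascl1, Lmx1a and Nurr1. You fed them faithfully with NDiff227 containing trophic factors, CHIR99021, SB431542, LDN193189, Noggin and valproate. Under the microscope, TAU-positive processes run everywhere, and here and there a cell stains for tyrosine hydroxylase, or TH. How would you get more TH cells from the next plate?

These are glial progenitors, and they are being fed a recipe also used for fibroblasts. That pairing is what catches an experienced eye. Fibroblasts need the chemical help and benefit from CHIR99021. Glial progenitors become neurons without it, and CHIR99021 makes them less likely to express TH. Your handsome TAU staining therefore says little about whether the medium is right.

You might reach for more vector, but begin with the bottle. Add doxycycline at 2 µg/mL the day after transduction and never withdraw it. On day 3, exchange the glial medium for Neurobasal with B27, keeping your trophic factors and leaving out all five cocktail components. Notice that we have changed both base and additives. Together, those changes should buy you something like a tenfold improvement.

That estimate rests on few replicates, so check it in separate batches of your own line. Score TH per well and among TAU-positive cells on day 14, then confirm with DDC and, a week later, potassium-evoked dopamine release. Include Ki67 and GFAP, because the price of this medium is more dividing glia.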